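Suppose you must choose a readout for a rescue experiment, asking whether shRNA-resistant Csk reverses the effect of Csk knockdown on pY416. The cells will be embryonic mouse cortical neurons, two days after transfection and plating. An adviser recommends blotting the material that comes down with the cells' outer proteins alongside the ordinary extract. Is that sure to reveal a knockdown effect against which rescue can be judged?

Let T be total active kinase and f the fraction that co-purifies with surface proteins. An input lane gives I = aT, where a reflects loading and detection. Csk knockdown raises f but barely alters T, so ordinary extracts offer almost nothing to rescue.

A surface pull-down gives P = bfT, where b also includes labeling and capture. Hence P/I = (b/a)f. With matched handling, b/a cancels between conditions:

(P/I in knockdown) ÷ (P/I in control) = f in knockdown ÷ f in control.

So yes, this comparison detects the knockdown effect, which is established in these neurons at this age. Local activation or increased binding might underlie it, and the ratio cannot separate them.

Label intact cells with sulfo-NHS-biotin, quench, and lyse without SDS, which would break the attachments that f depends on. Keep an input, capture the rest on streptavidin, and blot both for pY416 on one membrane. Because T cancels from the ratio, report P and I too. Run scrambled, knockdown and rescue cultures together, and score rescue as a return of P and P/I toward control.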